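It is tempting to write off a rat that takes nicotine but presses the drug and dummy levers equally. Some such animals discriminate later, once doses cost more presses, possibly because random pressing had been earning enough.

Neurons in thick, cool spinal slices can be misjudged too. They seem resistant to the blocker ZD7288 after twenty minutes, although block may take ninety, probably partly because penetration is slow. Both verdicts confuse needing longer with being unable.

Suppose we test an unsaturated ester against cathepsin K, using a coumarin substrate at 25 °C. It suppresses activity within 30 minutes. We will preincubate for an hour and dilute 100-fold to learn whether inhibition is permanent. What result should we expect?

| Case | Early test | What it can miss |
|---|---|---|
| Rat | Initial training | Lever preference |
| Slice | Brief exposure | Current block |
| Ester | One-hour dilution | Permanent inactivation |

Activity may return even if the ester is an inactivator, inviting a false verdict of reversibility.

With cathepsin L, such compounds can inhibit quickly yet become irreversible only hours later, so progress curves cannot time the preincubation. Enzymes differ, and cathepsin K needs its own check. Compare recovery after 1 and 12 hours against equally aged vehicle controls, confirming that enzyme and ester last that long. A slow inactivator should show recovery falling towards zero, whereas a reversible inhibitor should allow substantial, similar recovery both times.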